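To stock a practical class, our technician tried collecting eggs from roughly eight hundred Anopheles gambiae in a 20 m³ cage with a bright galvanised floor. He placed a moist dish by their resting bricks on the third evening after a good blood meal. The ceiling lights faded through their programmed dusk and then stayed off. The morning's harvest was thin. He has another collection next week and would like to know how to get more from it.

Most people would first offer extra blood or lengthen the dusk. Neither helps females single out the dish, and in darkness they often deposit their eggs on reflective flooring instead. He should leave the dish by the bricks and point a weak lamp at it for the entire dark period, keeping the beam off the metal as far as possible. He must make sure the ceiling timer does not also switch off that lamp. This advice comes from limited rearing experience, so he should search the floor next morning to see whether eggs are still going astray.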